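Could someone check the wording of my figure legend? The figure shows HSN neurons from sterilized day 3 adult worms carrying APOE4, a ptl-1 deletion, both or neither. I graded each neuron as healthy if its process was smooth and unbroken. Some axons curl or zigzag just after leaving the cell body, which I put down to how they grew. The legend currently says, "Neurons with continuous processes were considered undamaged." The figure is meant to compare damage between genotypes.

That sentence files a likely sign of damage under healthy. In APOE4 worms, nearly all HSN axons project normally at L4. Crooked ones become more common in adults, follow egg-laying failure across strains, and are partly prevented by removing ptl-1.

Regrade the images with the labels hidden. Pass a proximal axon that heads ventrally, either immediately or after one anterior run. Fail one with a surplus right angle, an odd slant of about 45° or a hook toward the head. Test the failing proportions by chi-squared. Give beading, blebbing and DIC-confirmed loss their own panel, as these appear inconsistently. Leave soma dimensions out of the grade, because the deletion shifts them independently.

Then make two checks. Bagging in unsterilized siblings should give a similar genotype ranking. Also image L4 and day 1 animals, measuring soma distance from the vulva and nerve cord. Larval defects or displaced somas would favor your growth explanation.

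If the bends arise later, write "age-related axon dysmorphia." The link to function rests on population comparisons from one lab and does not establish cell death.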